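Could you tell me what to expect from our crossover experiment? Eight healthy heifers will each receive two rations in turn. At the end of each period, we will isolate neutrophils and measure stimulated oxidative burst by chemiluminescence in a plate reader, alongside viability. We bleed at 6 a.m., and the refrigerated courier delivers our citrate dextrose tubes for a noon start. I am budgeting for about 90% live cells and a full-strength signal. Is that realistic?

Expect nearer 80% viability and a weakened burst after six hours at 4°C. A plate reader receives the same stored cells as a cytometer would, and EDTA tubes won't help.

Collect the blood yourself, keep it at a steady 4°C and begin isolating by 9 a.m., when viability should still be near 90%. Log the delays and match them across rations and periods. Use the courier only if paired tubes from a few heifers give comparable viability and burst when processed immediately and at noon. Until then, drive the samples in.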